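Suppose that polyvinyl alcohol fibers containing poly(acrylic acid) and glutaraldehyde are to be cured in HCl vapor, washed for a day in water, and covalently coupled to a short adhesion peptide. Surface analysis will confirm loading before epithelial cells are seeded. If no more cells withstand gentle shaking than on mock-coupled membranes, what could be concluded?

A negative result after lengthy washing raises the possibility that the active ingredient went down the sink. Loosely associated molecules often leave while their support remains intact. Peptide blended into this kind of spinning solution does just that when water is the first soak, and so appears ineffective.

For such a loss, however, the peptide must be present and unsecured during the wash. Here it arrives afterward, is attached covalently, and is measured on the finished surface. The water cannot have removed it.

The ordinary interpretation would stand: at this density and with this attachment chemistry, the peptide gives these cells no detectable advantage in the shaking assay. Keep the water wash and run the comparison as planned.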